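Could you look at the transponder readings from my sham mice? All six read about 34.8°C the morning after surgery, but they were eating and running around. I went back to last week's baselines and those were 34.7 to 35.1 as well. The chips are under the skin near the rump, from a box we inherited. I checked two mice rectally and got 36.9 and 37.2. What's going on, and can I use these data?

Your mice are almost certainly fine. A chip under the rump skin measures peripheral temperature, which can easily sit 2°C below core at room temperature. Your rectal readings are normal, and the matching baselines show that surgery didn't cause the low values.

The inherited chips could also have a calibration offset. To check, put two or three unused ones in a stirred water bath with a trusted thermometer at 33, 35 and 37°C. If they agree within about 0.3°C, placement is the explanation. If they all read low, calibrate the implanted chips when you recover them and correct each individually.

You can use the data, reported as subcutaneous temperature and ideally as change from each mouse's baseline. They support saying that the shams were at baseline the next morning. Don't add 2°C and call it core temperature, because the gap varies with room temperature, huddling and skin blood flow. That matters most in injured or drug-treated mice, so take paired rectal readings in a few of those too.

Keep the same implant site for this study and scan at a consistent time of day, before handling. For future cohorts, chips between the shoulder blades usually read closer to core, though brown fat influences them. If core temperature is a main endpoint, use intraperitoneal implants.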